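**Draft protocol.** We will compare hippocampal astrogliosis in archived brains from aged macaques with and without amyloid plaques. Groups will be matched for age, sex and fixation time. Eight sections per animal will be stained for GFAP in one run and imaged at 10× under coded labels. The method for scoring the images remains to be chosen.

**Comments.** The response may occupy only small islands within the measured region, and an average mostly reflects whatever surrounds such islands. Likewise, a DNA repeat concentrated on one sex chromosome can seem equally abundant in both sexes, because copies elsewhere dominate the count.

Here the islands are astrocyte clusters. In plaque-bearing mice, the surrounding tissue can even lose GFAP, driving overall coverage below control values and disguising gliosis. Labs disagree about that pattern, and it may not extend to macaques, so build in a check:

1. Outline the hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare.
2. Apply one threshold and record total coverage.
3. Size-filter the same mask to obtain clustered coverage. Pilot the mouse cutoff of 1400 µm², adjusting it to reject most single macaque astrocytes, and fix it before decoding.
4. Report both measures per animal and subregion, looking for opposite changes.
5. Co-stain for amyloid before describing clusters as plaque-associated.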